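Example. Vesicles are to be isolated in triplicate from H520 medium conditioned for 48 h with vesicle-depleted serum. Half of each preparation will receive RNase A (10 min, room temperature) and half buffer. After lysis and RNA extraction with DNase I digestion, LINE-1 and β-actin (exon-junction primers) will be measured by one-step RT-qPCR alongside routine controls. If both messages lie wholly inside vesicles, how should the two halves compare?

The two halves should give essentially the same Ct for LINE-1, and likewise for β-actin. For each message, the difference between RNase-treated and buffer-treated halves should be near zero, within ordinary replicate scatter of roughly half a cycle, corresponding to about 100% recovery.

RNase A cannot cross an intact lipid bilayer. It digests exposed RNA during the 10 minute incubation but cannot reach RNA in the vesicle lumen, and it is inactivated by the denaturing lysis step that releases that RNA. By comparison, if half of a message were exposed and digested, its Ct would rise by about one cycle, and if 90% were exposed, by about 3.3 cycles.

One might wonder whether the LINE-1 signal could come from residual genomic DNA, since LINE-1 is highly repeated, has no introns for primers to span, and as DNA would also survive RNase A. For that to mislead, enough DNA would have to escape DNase I to rival the cDNA, and then go unnoticed. The routine no-reverse-transcriptase control measures exactly this contribution: a Ct five cycles later than the complete reaction puts DNA at only about 3% of the signal. Any trace would also be shared by both halves, so it does not alter the prediction. The exon-junction primers already make the β-actin measurement selective for spliced RNA.

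Both messages should therefore show a treated-to-untreated ratio close to 1 across the three preparations.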